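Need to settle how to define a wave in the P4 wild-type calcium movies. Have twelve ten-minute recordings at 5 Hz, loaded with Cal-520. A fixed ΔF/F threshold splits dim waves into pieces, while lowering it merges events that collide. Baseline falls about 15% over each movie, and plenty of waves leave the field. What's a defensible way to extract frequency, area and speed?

Define a wave as connected activity that propagates, using two thresholds. Bin to about 10 µm, calculate ΔF/F against a rolling 60-second 20th percentile to remove drift, and scale by each bin's noise. Start with seeds at 4 SD, growing to 2 SD and bridging two-frame gaps. Split collisions where activation-time maps show separate origins.

Report frequency as waves per minute at each location, averaged across the field. Keep edge-touching waves for frequency and speed, but treat their areas as lower bounds and report their proportion, since excluding them favors small waves. Get speed from local plane fits to half-rise times, away from collisions, expecting roughly 100 to 200 µm/s.

Tune on two hand-scored movies, freeze the settings, and check that conclusions survive 25% threshold shifts. Summarize per retina.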